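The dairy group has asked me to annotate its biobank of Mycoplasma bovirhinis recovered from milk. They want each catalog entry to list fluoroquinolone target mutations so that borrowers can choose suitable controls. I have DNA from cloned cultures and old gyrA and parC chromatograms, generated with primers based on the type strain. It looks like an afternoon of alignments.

I cannot label anything wild type from these files alone. This species often has a second, divergent gene, parC′, and a Ser80 substitution there leaves the ordinary parC chromatogram untouched. Each entry needs three separate amplifications, so I will add parC′-specific primers designed from field genomes. I will flag probable low susceptibility wherever GyrA Ser83 and either homolog's Ser80 are both changed (Escherichia coli numbering). The evidence is correlational and comes from Japan, so I should confirm some of these milk isolates by measuring minimum inhibitory concentrations.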